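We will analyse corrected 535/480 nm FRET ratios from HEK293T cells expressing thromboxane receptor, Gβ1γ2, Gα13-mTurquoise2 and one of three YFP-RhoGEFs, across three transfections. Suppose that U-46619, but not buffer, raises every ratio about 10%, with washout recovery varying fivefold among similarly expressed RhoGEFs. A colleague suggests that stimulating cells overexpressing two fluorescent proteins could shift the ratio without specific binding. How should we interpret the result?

The useful test of your colleague's idea is whether it predicts the recovery pattern as well as the rise. Stimulation can change cell shape or intracellular pH, and a buffer application would not control for either. However, the ratio cancels most shape-related intensity changes, and the receptor, G protein, fluorophores and agonist are the same throughout. A general optical or pH effect should therefore recover at much the same rate in all three groups. With similar expression, it is a poor explanation for a fivefold difference that follows RhoGEF identity.

Bystander FRET deserves a little more thought. Constant crowding contributes to the baseline, but recruitment of a YFP-RhoGEF to the membrane could increase random encounters with the donor, and that would not cancel. It may supply part of the 10% rise. Yet binding to activated Gα13 is the established way these RhoGEFs are recruited, so that component would largely follow the same interaction. To overturn your reading, you would need a separate agonist-driven recruitment process with its own RhoGEF-specific lifetimes, and nothing here points to one.

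I would interpret the result as agonist-dependent, reversible association of Gα13 with each RhoGEF, with the association persisting for different times depending on the partner. Report the recoveries as apparent dissociation kinetics in cells, since they include GTP hydrolysis and rebinding, and do not read the similar amplitudes as equal affinities. A binding-deficient RhoGEF mutant would quantify any background, but the main interpretation is reasonable as it stands.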